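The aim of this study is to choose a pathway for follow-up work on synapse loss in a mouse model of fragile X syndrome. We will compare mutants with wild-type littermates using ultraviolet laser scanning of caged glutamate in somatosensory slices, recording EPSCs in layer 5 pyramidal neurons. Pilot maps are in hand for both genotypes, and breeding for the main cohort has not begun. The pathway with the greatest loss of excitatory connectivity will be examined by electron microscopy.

We will base the choice on maps acquired while parvalbumin (PV) interneurons are briefly silenced. Uncaging fires these cells first, apparently suppressing presynaptic excitatory spikes unevenly across layers. A genotype difference in ordinary maps could therefore reflect altered inhibition and send microscopy to the wrong pathway. GABA-A blockade is unsuitable because it causes epileptiform activity.

Both genotypes will carry PV-Cre and receive Cre-dependent eNpHR3.0 virus 2–4 weeks before recording, with comparable grid coverage required. Every neuron will be mapped with and without full-field 593 nm light, lasting from 7 ms before to 60 ms after the flash and calibrated to eliminate spiking in labeled PV cells.

Input will equal the summed amplitudes of EPSCs arising at 3–25 ms, less spontaneous rate × mean amplitude × 22 ms. Pathways will be ranked by their deficit under silencing, with animals as replicates. A deficit that disappears under yellow light will point toward inhibition.

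Because prior evidence is sparse, we will report silenced-to-control ratios by layer and genotype. Silencing is incomplete, so all estimates will be treated as lower bounds.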